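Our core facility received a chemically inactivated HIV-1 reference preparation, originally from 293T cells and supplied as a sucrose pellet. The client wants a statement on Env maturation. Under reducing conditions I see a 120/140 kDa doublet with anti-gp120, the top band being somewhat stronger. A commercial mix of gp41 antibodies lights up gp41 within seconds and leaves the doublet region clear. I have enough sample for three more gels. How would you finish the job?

Spend the first gel on 2F5, which targets gp41's membrane-proximal external region. Your top band is likely gp160, which a mix can overlook however quickly gp41 appears. Verify the epitope, use 2 µg/ml, and include Env-free material and similarly loaded gp160. Weak but specific staining of just that band argues for precursor, while a blank is meaningless unless the gp160 control stains.

Use the other gels for PNGase F (precursor gives roughly 90 kDa, gp120 roughly 60) and GNA lectin, which favors precursor. The precedent is a single clone, so report "putative gp160" until then.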